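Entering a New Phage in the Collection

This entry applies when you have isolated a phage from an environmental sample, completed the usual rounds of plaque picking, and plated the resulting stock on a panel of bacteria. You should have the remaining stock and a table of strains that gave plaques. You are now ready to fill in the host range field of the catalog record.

1. Sequence the exact stock you plated, unless it is already verified, and inspect every well-covered contig of a de novo assembly. Repeated picking can leave two phages together, and your table would pool their hosts.

2. Review the mapped reads. Misassembly can mislead you, and mixed bases may reveal relatives merged into one contig.

3. Measure many intact particles by electron microscopy, and plot capsid and whole-tail sizes. Averages hide separate groups, while contracted sheaths can create false ones.

4. Given two genomes and two groups, pair them provisionally so that the tail length ratio approximates the tape measure gene length ratio, because the lengths scale together. Skip this if tails are absent or not clearly different.

5. Run genome-specific PCR on plaques from each confirmed host, with uninfected lawn controls, because appearance cannot identify a plaque's maker.

6. Try to split mixtures on different hosts, then verify and retest, since each phage needs its own record.

7. Label unchecked entries "lysate host range, purity not independently confirmed" so that nobody assumes more.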